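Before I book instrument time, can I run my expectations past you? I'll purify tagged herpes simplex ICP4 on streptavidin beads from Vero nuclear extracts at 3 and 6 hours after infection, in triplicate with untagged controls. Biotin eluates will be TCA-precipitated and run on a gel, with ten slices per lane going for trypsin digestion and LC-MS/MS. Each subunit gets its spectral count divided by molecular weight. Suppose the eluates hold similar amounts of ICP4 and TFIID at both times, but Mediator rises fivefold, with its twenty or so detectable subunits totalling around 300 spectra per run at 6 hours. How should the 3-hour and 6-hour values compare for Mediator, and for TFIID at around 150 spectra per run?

Let's follow the proteins out of the eluate. We lose some in the TCA pellet, some in the gel, and some as peptides that never extract or ionise well. Those losses differ between subunits, but should be similar for the same subunit at both times, so they largely cancel in our ratio. Molecular weight cancels exactly.

At the instrument, could the extra Mediator crowd out TFIID? We are adding roughly 240 spectra across ten slices, each run with capacity for thousands, which is far too few to depress TFIID appreciably. Could Mediator's counts saturate? At about 15 spectra per subunit, we would expect mild compression at most.

The thin end is 3 hours, where roughly 60 spectra spread over twenty subunits gives about three each. Small subunits will sometimes score zero, making individual ratios erratic, but the complex total has counting noise of only about eight spectra, small beside the change.

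So we should expect Mediator to rise roughly fivefold, from about 60 to 300 spectra, with a similar rise in its summed weight-adjusted values. TFIID should stay near 150 spectra, with a ratio near one. We can book the time, compare totals over the same subunits, and treat scattered 3-hour zeros as sampling gaps.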